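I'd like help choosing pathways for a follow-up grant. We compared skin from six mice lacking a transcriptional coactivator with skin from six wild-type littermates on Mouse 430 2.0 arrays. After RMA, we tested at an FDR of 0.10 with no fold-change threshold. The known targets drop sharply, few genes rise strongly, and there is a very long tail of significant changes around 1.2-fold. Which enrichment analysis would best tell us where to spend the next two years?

Your strong changes run mostly one way, and they come with a long tail of tiny ones. With such lopsided regulation, RMA can leave an intensity-dependent distortion that makes unchanged, low-variance genes significant. It could explain most of your list, and enrichment might then favor pathways whose members merely share an expression level. Settle this first.

Remove the control probe sets from the log2 matrix, leaving N rows. Give each row a reference r, its mean after trimming the top and bottom 25%. Plot the difference between genotype means against their average, with a lowess line, and plot each array against r in the same way. If everything follows zero, keep your list. If you see a tilt, arch or S, particularly with hits lining the bends, apply global rank-invariant set normalization:

1. Rank the rows within each array and calculate each row's rank variance over all twelve arrays.
2. Remove the (N − 5000)/4 most variable rows. Re-rank and repeat until four rounds have left 5,000. Re-ranking is needed because your falling targets displace unchanged genes.
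3. For each array's values x, compute M = x − r and A = (x + r)/2.
4. Fit a lowess curve f(A) to M with span 0.25, using only those 5,000 rows. Including every gene could absorb the real loss of expression.
5. Check that the curve follows its points. Where coverage is patchy, widen the span toward 0.5 and watch the ends.
6. Interpolate to all rows, replace x with x − f(A), and retest.

The plots should flatten and average replicate variance should fall. Then run enrichment on both lists, and build the grant on pathways supported after correction. Simply adding a fold-change cutoff would leave the artifacts' small p-values making your FDR optimistic.

The correction needs many unchanged genes at all intensities, and cannot recover a uniform shift or fix gene-specific batch effects. Vanished hits are suspect rather than disproved, so check any crucial ones by qPCR.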